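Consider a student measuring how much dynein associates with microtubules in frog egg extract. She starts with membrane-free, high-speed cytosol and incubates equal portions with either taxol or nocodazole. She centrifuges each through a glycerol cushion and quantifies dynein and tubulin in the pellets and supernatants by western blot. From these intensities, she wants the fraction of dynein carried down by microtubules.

Let T be the total dynein in each tube. A pellet contains a microtubule-bound amount M and an amount B that sediments for other reasons, so P = M + B. Using t for taxol and n for nocodazole gives:

Pt − Pn = (Mt − Mn) − (Bn − Bt).

Simple subtraction therefore works when the two backgrounds match. They can differ in cells extracted on a dish, where nuclei are retained. There, nocodazole can raise residual dynein, dynactin, BICD2 and LIS1, apparently by moving them onto the nuclear envelope, and the second bracket can outweigh the first.

This student's starting material is membrane-free cytosol. It has no nuclei and no membranes from which to build an envelope, so she can reasonably set Bn = Bt. If the tubulin blot confirms negligible polymer with nocodazole, Mn is approximately zero, leaving:

Bound fraction = (Pt − Pn)/T.

She should apply this ordinary subtraction, taking T as pellet plus supernatant after correcting for the proportions loaded. The answer describes dynein that stays bound through the cushion.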